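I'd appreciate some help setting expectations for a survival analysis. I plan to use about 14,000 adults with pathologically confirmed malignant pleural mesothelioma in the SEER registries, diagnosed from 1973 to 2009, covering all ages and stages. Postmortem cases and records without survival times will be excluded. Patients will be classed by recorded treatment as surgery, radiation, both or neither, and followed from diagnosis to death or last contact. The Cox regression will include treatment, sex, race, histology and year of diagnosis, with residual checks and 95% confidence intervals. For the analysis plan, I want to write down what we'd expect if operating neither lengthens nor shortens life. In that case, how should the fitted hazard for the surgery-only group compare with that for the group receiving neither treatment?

The natural expectation is a hazard ratio of 1, but that requires the groups to have the same prognosis apart from the operation, given your covariates. Two features of the design work against this.

The first is selection. Patients offered surgery for mesothelioma tend to be younger and fitter, with less extensive disease. The group receiving neither treatment includes those too frail or too advanced for an operation. Your model omits age and stage, and SEER does not record performance status. Histology captures some of the difference, but much will remain. With 14,000 patients, even a 10% difference in underlying hazard would probably exclude 1, and the imbalance here is likely to be larger.

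The second is timing. Follow-up starts at diagnosis, but treatment groups are defined by what happened afterwards. Surgical patients had to survive until their operation, while anyone who died waiting is counted as unoperated. With median survival of roughly seven to nine months, around 8 to 10% of patients die each month, so a wait of one or two months matters. Excluding postmortem cases does not remove this advantage. Perioperative deaths cannot be counted on to offset it, since your null already assumes no net effect of operating, and residual checks cannot correct either bias.

I would therefore write that, even if surgery has no effect, the surgery-only group is expected to show a lower fitted hazard, probably with a confidence interval wholly below 1. A ratio of about 0.6 to 0.8 is a rough guess, and such a result would not establish benefit. Add age and stage, and use time-dependent treatment if you can obtain dates, or otherwise a landmark analysis at about four to six months. These steps should move the estimate towards 1, although unmeasured fitness will probably keep it below that.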